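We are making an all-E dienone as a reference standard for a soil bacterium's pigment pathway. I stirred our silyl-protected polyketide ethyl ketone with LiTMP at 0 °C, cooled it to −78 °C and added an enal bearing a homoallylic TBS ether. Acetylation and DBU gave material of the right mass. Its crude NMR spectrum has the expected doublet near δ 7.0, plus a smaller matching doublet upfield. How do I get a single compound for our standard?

Paired signals like these typically arise when elimination gives both geometries of the new alkene, with E downfield. The ratio can be set back at enolization: above −30 °C, the enolate may give an adduct mixture that DBU does not funnel to E.

Integrate both doublets and confirm E by an α-methyl to γ-proton NOE. About 25% Z is only a planning estimate here, because that figure comes from saturated aldehyde chemistry.

Either separate the isomers or remake the material colder, starting small. Add 2 equivalents of LiTMP to the ketone (0.05 M in THF) at −78 °C. Wait 30 minutes, then allow 20 minutes at an internal −50 °C, going no higher. Recool to −78 °C, add 1.5 equivalents of enal and quench with bicarbonate after 2 hours. Acetylate and eliminate the pooled adducts as before, and compare the crude ratios before scaling up.

Keep the TBS ether, since a benzoate in that position can eliminate with DBU to give a triene.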